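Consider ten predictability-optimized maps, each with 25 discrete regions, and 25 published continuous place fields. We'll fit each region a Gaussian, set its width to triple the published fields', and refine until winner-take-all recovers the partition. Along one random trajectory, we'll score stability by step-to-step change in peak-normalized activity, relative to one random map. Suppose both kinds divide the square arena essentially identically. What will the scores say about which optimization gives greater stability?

The thing I'd look at is what still differs once both kinds of map divide the arena identically. Your score uses graded activity, and only your maps have had their fields set to triple width. Winner-take-all recovery doesn't control for this, because equal-width Gaussians give the same boundaries however broad you make them. Peak normalization matches heights while leaving the slopes different, and dividing both scores by the same random map's score leaves their ratio untouched.

The effect is large. A Gaussian's steepest slope scales inversely with its width, so for small steps, tripling the width cuts the largest change to about a third. Close to the centre, the change falls roughly ninefold. With matching partitions and a shared trajectory, there is little else to separate the maps, so width should dominate.

How you pool across cells matters too. If you follow the most active cell, the largest change, or change relative to current activity, your broad fields will look much steadier. If you average absolute changes across all 25 cells, broad fields have more cells changing at every step, which can offset or even reverse that advantage. Either way, the score is responding to a width you chose.

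So the scores won't tell you which optimization gives greater stability. On a measure of how abruptly the active fields change, expect your maps to appear more stable, but you would get that same advantage by simply tripling the published fields' widths, with no optimization at all. To compare fairly, reduce the published fields to their winner-take-all partition and put that, your maps and the random baseline through the same Gaussian conversion at the same width. Alternatively, compare region-switching rates directly on the discrete partitions. Given essentially identical partitions, I'd expect essentially equal stability.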